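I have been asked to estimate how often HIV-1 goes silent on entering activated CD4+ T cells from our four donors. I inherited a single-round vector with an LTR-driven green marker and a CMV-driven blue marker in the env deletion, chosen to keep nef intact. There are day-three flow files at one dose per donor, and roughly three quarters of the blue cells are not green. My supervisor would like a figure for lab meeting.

A provirus needs enough Tat to light up, so a vector that makes too little will look latent. Our blue cassette sits between the tat/rev coding exons, where it could be starving the provirus of both Tat and Rev. I cannot yet attribute those three quarters to the cells.

I need the cassette beyond the second exons, near the env/nef junction, with env still inactivated and the splice sites, Rev response element, polypurine tract and 3′ LTR preserved. I will give up Nef, noting that its loss might matter in primary cells.

Not every group sees this effect, so I should test it. I will transfect both versions and the parent, quantify spliced tat/rev over gag, and then assay tat and rev individually, since the downstream site can also skew them.

One dose will not do either. More inoculum means less apparent latency, probably because multiple proviruses pool their Tat. I will titrate, plot the green share of blue cells against percent blue, and compare Deming fits where the ranges overlap. I will also sample past day five, because many early silent cells may just be slow.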